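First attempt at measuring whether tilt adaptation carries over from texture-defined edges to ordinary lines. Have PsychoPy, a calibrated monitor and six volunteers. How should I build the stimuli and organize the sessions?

I'd use a two-by-two design, with texture edges and luminance lines each serving as adaptor and test. The matched pairs show that each adaptor works, which makes weak transfer interpretable.

Build the edge by multiplying fine isotropic noise by a contrast envelope, in a circular window about 5 degrees across. Generate it in NumPy, linearize the monitor, match mean luminance on both sides, and refresh the noise every 100 ms. This avoids oriented elements that would cause their own aftereffect. Abutting line textures also work, provided you randomize element orientations between refreshes. Make the test line about 3 degrees long, and hide the monitor's edges with a round aperture.

Draw the lines in black on fresh samples of the same texture, without the edge. Switching to plain gray between adaptor and test can hide transfer, even at equal mean luminance.

Tilt adaptors 15 degrees either side of vertical and jitter their position to limit afterimages. Adapt for 60 seconds, then use 5 second top-ups, a 200 ms blank and a 100 ms test, asking for clockwise or counterclockwise. Two interleaved staircases of 30 trials per condition will do.

Plan five 30 minute sessions each, in counterbalanced order: one per pairing, plus edge-to-line with the test on gray, since how much the background matters for your texture is uncertain. Begin each with practice and a baseline on that session's test background, and rest five minutes between adaptor signs. The aftereffect is half the difference between the two subjective verticals. Pilot line-to-line on yourself first, expecting 2 to 4 degrees, with transfer probably smaller.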